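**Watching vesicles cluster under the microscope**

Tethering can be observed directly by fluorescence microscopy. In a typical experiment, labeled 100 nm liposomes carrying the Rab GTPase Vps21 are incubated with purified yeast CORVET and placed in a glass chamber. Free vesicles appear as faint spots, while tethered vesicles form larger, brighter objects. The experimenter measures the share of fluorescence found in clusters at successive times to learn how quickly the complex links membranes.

Whatever the detector, CORVET needs suitable lipids. Ordinary vacuole mimics, with 1–2 mol% PI3P, can leave vesicles dispersed despite active protein. Increase long-chain PI3P to 10 mol% at the expense of PC, and preserve the other components, since a dilinoleoyl PC/PE background remains ineffective at that level.

The other 90 mol% consists of four dilinoleoyl lipids (37.6 PC, 18 PE, 4.4 PS, 2 PA), 18 soy PI, 8 ergosterol, 1 diacylglycerol and 1 fluorescent PE. The PI3P figure is provisional and may shift with curvature or Rab density, so titrate when changing either.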